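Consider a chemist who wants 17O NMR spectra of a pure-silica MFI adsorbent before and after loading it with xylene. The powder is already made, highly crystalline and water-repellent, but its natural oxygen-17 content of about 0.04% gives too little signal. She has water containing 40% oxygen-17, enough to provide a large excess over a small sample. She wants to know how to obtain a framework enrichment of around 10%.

Most people would resynthesise the zeolite, assuming that it is inert to cold water. Yet traces of water enter and exchange framework oxygen, even without detectable silanols.

If a fraction f is replaced, 1 − f keeps its original enrichment x0, and f takes the water's enrichment xw. Hence x = (1 − f)x0 + fxw, or f = (x − x0)/(xw − x0).

A week's stirring at room temperature replaces roughly a third in MFI, predicting about 13%. Preparations may differ, so dry the product and compare its 17O intensity per milligram with a standard. Diffraction cannot reveal the exchange.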